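A quick look at dark clumps in a virus-treated bacterial culture would suggest biofilm. Yet mutants that make no biofilm matrix can also clump, possibly because polymers from burst cells push them together. Counting every dark object conceals their defect.

Round gaps in sections of a bone graft invite a similar mistake. They resemble marrow fat, but can lack fat altogether and are then probably pockets of the implanted gel. In each case, a process gets credit for a shape that arose without it.

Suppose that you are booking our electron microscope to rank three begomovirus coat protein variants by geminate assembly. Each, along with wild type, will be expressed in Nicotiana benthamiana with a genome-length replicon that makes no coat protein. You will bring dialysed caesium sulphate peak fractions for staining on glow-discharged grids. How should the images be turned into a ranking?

The shape that can arise without geminate assembly is the pair. With genome-length DNA, a variant that cannot make the interface may still yield many doubles, which are two isometric shells side by side, and its gradient can look normal. Like the matrix-free bacteria, your worst variant could rank beside wild type. A stain can expose false biofilm or false fat, but doubles are made of genuine coat protein, so we ask you to inspect how the halves meet.

Handle all preparations identically, since doubles seem to come apart easily. Fix your criteria on wild-type images, expecting some doubles there too, and then score coded files. A geminate must have a straight dividing line across its full width, whereas a double has two rounded outlines. List ambiguous particles separately, and if they are common, ask us to compare class averages with a known geminate structure. Rank the variants by G/(G + D + I), where the letters count geminates, doubles and isometric singles, and report G/(G + D) alongside.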